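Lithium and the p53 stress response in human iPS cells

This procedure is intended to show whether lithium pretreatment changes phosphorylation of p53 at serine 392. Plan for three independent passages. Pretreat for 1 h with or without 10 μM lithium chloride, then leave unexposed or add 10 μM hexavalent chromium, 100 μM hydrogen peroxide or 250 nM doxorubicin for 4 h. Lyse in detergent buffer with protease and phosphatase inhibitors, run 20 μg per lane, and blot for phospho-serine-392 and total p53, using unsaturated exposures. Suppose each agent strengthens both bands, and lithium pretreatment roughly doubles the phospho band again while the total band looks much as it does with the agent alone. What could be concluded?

Your phospho band reports the amount of serine-392-phosphorylated p53 per lane, so it rises if there is more p53 or if a larger fraction is modified. Because each stressor stabilises p53, the increase with the agents alone could partly reflect abundance.

For abundance to explain the lithium effect, however, total p53 would also have to roughly double relative to the agent alone. Your unsaturated total blot should show that, and it doesn't. A small unnoticed increase would only trim the estimate. The total antibody could mislead if phosphorylation masked its epitope, but that is unlikely with one binding away from the modified C terminus.

If the ratio holds across passages, you can conclude that lithium pretreatment roughly doubles serine 392 phosphorylation per unit of extracted p53 after four hours of each stress. Compare phospho-to-total ratios within each blot, and use the lithium-only lane to see whether the effect requires stress. This wouldn't establish greater p53 activity or identify the enzyme responsible. In particular, 10 μM is roughly a hundredfold below the concentrations at which lithium substantially inhibits GSK-3, so I wouldn't attribute the result to that kinase.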